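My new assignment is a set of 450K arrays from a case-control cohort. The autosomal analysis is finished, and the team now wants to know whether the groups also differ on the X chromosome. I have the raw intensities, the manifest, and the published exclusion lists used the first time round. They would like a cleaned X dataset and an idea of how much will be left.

First I need to see whether those lists reach X at all. Borrowing the overall loss rate could have me claiming a thousand removals where none happened. The Chen 2013 polymorphism list, for instance, omits both sex chromosomes, although its cross-reactive partner includes them.

I'll look up each list's probes in the manifest and count them chromosome by chromosome. If X comes up empty, I'll switch to a recent variant annotation with X entries. With allele frequency above 1%, that should cost roughly 150–180 X probes. The team gets the counted figure.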